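This method is for choosing primary plant transformants for progeny testing after nuclease-induced gene replacement, where replacement destroys the nuclease site. A plant with a half-digestible target amplicon and a correctly sized junction band looks like the ideal heterozygote, but that pattern can greatly overestimate success. In Agrobacterium-transformed barley cut by I-SceI at a homozygous artificial target sharing its promoter with the donor, expect most or all such plants to fail. Heritable targeting concentrates in the digestion-resistant plants, roughly a tenth of transformants, although some of these fail too.

In this system, recombined donor integrated away from the target produces false heterozygotes, even without nuclease. Other half-cut plants do not transmit the junction at all. Resistance might mark unusually strong nuclease activity, or it might simply pick out plants cut early, whatever their nuclease level.

For this kind of system, proceed as follows.

1. Map your primers against the entire transferred DNA, including marker and nuclease cassettes, to spot unintended binding sites.
2. Amplify across the target with primers that recognize both original and replaced alleles. Digest the product with the nuclease, alongside a starting-line control that cuts completely, and score it as about 0, 50, 75 or 100% cut. Separately, amplify the junction with one primer outside the homology and one specific to the donor.
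3. Advance fully or largely resistant plants with a junction band ahead of half-cut ones. An oversized band can represent either donor inserted into donor or real targeting with a defective junction. One option is to keep resistant plants with such bands if you can accept that defect.
4. Confirm inheritance. One way is to self each candidate and screen about twelve offspring for loss of the original allele, then confirm that amplifying across the target in those offspring gives only the donor-derived product. For a nonchimeric heterozygote, the chance of at least one replacement homozygote among n offspring is 1 − 0.75^n, or 97% for twelve. A junction that segregates independently of the target lies elsewhere.
5. Check both ends, for example by DNA blotting and long-range PCR. Even a heritable event with one correct junction can be rearranged on the other side.

With other species, nucleases or endogenous targets, run the inexpensive digest anyway and keep the resistant plants. Before discarding half-cut plants there, compare progeny from several plants of each class, especially if your donor cannot recreate the junction itself. The usual choice of half-cut plants with correct junctions is reasonable where they transmit targeting equally well. By default, give resistant plants the first places and fill spare ones with half-cut plants.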